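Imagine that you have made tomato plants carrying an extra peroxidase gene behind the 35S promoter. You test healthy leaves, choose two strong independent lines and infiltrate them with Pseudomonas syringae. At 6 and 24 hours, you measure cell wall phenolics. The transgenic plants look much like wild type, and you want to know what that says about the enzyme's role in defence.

So far it says little, because you measured expression in one condition and the phenotype in another. We call 35S constitutive, yet within roughly a day of infiltration its output can go down, stay put or go up. Laboratories disagree even with the same host and strain, and we don't know why. The case for a decline rests on little evidence, so you have to test your own plants.

Remember, too, that your control is responding. If infection switches on the native peroxidase gene, even a fivefold lead in transcript can vanish. A healthy leaf may exaggerate the real difference, or it may underestimate it.

Here is the central move. Take the infiltrated leaves at every time you measure phenolics, and share the tissue between phenotype and expression assays. Add a harvest between 14 and 20 hours, and don't skip six hours, since nobody knows when changes begin. Do this for wild type and both lines, with an untreated starting sample and mocks at each time. Claims about distant leaves require their own samples.

Next, quantify RNA and protein, because production and breakdown can each change. Choose assays that capture native and transgenic products together. Use references you have shown to be stable in infection. A second 35S reporter won't do, as it might shift too.

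Now write down two ratios for each time. Retention is infected transgenic over mock transgenic. Overexpression is infected transgenic over infected wild type. Underline that one.

If you follow a GUS fusion by staining, give midvein, secondary veins and mesophyll their own scores from 0 to 4. Compare within each tissue, because cell density and vacuole size affect colour, and confirm by immunoblot or fluorometry, because saturation hides losses.

You may say that extra peroxidase made no difference only for tissues and times in which you found extra peroxidase.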